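An embryologist who sees good RNA staining in a mouse embryo's ribs would naturally trust a blank result in its jaw. Yet frozen sections can show the transcript there too. Probes may simply penetrate the dense facial tissue poorly when the embryo is whole.

Someone purifying RNA from sputum might equally trust a DNA-removal column. Bacterial DNA nevertheless persists, probably because the lysis buffer leaves sturdy bacteria unopened. Beating them with beads first solves the problem. Apparently, a working reagent can still miss a target in a protected location.

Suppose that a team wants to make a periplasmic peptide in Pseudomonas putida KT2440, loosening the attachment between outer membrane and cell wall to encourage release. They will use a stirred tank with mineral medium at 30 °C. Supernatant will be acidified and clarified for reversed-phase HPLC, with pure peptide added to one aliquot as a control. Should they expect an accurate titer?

Leaving a cell does not guarantee that a molecule is exposed. A loosened outer membrane tends to bud into vesicles, which could hold peptide as unopened bacteria hold DNA. The added standard resembles the ribs, testing only the easy location. The team might read a low titer and discard a good strain.

That remains a suspicion in Pseudomonas. In E. coli tanks strongly depleted of the membrane anchor Lpp, though, this assay can miss almost all the peptide, probably because vesicles enclose it, even when spikes and microtiter cultures assay well. The team should heat whole, unfiltered supernatant in the detergent SDS and measure the product band on a Tricine gel against purified standards. They should trust HPLC only when it gives the same answer on real samples from the beginning, middle and end of a run.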